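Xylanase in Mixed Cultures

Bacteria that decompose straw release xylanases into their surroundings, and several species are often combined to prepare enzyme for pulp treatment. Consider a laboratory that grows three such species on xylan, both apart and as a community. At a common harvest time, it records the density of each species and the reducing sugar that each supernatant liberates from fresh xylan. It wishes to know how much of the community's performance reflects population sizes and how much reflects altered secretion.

The answer depends chiefly on how each species' activity varies with its density. Accumulated enzyme may saturate, following V(n) = un/(K + n), in which n is final density, u is the limiting activity, and K is the half-saturation density. Under this relationship, scaling monoculture output per cell gives (K + n in mixture)/(K + n alone) times the true contribution. The error is negligible far below K. Far above K, a fivefold decline produces a nearly fivefold underestimate and a spurious interaction. The relationship must therefore be measured.

1. Convert assay readings to rates, and establish that mixed monoculture supernatants give additive rates after dilution is considered. Xylan-degrading enzymes can be synergistic, and either synergy or mutual destruction rules out this analysis.

2. Culture every species separately, strong growers included, over final densities that encompass its pure and community values. Hold initial xylan and harvest time constant.

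3. If a species depends on its partners, raise its density with graded additions of their spent media, beginning near 1:40 to 1:10. Remove enzyme by ultrafiltration and confirm that the filtrate is inactive. Many xylanases are small, so choose a cutoff well below their mass. Media from different donors should yield a single curve; otherwise density is an insufficient predictor.

4. Fit both the saturating equation and a proportional model. Evidence for saturation is limited to few systems, so this comparison is essential.

5. Compute P = ΣVᵢ(nᵢ,mix) and S = ΣVᵢ(nᵢ,alone). Verify S against the total of the measured monoculture rates. Retain that total as a benchmark, since it suffices when all species remain saturated and the curves may predict no better.

6. Given observed activity O, report P − S as the consequence of population change and O − P as the apparent change in secretion. Carry fitting and counting errors into both. The terms may oppose each other.

An O below one species' predicted share shows that this species contributed less than expected. Regulation remains an inference, however, because faulty calibration also enters the remainder.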